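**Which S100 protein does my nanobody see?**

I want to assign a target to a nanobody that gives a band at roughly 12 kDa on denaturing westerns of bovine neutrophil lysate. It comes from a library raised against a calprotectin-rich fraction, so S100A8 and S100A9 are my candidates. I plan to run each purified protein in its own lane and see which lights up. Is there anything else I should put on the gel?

**Best answer:** Two blank lanes could make you wrongly dismiss both proteins. S100A8 and S100A9 form a heterodimer, and a western band doesn't guarantee an epitope on one chain. The nanobody chromatibody gives a histone-sized band, yet in ELISA it reproducibly binds the H2A–H2B dimer and neither histone alone. Its blot behavior rests on unquantified images, and whether S100 binders ever do the same is an open question.

Add a lane of the heterodimer. Load matched amounts of each subunit, include your lysate, and keep your usual gel conditions. If you lack assembled dimer, try an equimolar mixture, though it may not perform as well.

If one protein reacts alone, no partner is needed. If all purified lanes are blank, run a native binding assay before considering modifications. If only the pair reacts, do an overlay by incubating each blotted subunit with its soluble partner before probing. Also compare subunits and assembled dimer by ELISA, coating at 10 µg/ml. Name the heterodimer as the target only if both assays require the pair.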